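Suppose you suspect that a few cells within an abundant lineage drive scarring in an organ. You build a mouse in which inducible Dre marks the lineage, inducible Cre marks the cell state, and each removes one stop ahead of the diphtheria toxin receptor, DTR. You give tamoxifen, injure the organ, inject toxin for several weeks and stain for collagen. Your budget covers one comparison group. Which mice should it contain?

Many of you will keep the Cre driver, since its knock-in may disturb an important gene. But ask what each driver does alone. Cre leaves a small population behind one stop. Dre leaves an entire lineage there. Multiply the number of cells by the fraction recombined and the chance of lethal leak, and you see why we suspect the bigger population first. Weeks of toxin could scar that organ without any help from Cre. A control lacking Dre is spared, and you would blame the difference on losing your target cells.

So choose littermates with the broad driver and DTR. Give them the same injury, the same tamoxifen and the same toxin, because dropping either drug hides the damage. Acknowledge that the Cre knock-in goes unmatched, and look for scar in places your injury normally spares.

Support for this is still thin, and leak remains a hypothesis. Test it beforehand in uninjured mice of that genotype, all given tamoxifen, comparing cell death and collagen with and without toxin.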